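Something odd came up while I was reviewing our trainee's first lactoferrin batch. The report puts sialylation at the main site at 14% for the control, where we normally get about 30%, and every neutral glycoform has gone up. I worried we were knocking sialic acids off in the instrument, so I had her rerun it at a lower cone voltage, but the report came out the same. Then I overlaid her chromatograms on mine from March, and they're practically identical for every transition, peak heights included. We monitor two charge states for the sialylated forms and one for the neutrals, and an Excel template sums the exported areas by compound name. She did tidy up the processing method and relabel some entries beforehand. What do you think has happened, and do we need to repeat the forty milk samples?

Most likely the relabelling broke the name matching, and Excel is now dropping one charge state of the sialylated forms. The matching chromatograms say the data are fine, so you shouldn't need to repeat the samples.

Losing that area shrinks the total, so every neutral should have risen by the same factor, about 1.23. Compare her exported names with yours from March, including trailing spaces, and sum the control by hand. If the export itself has missing or low areas, check her method's assigned traces and integration windows.

Restore the names or reprocess with your March method, confirm the control returns to about 30%, then regenerate all forty results. Add a COUNTIF check for each expected name, so a mismatch can't silently become zero again.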